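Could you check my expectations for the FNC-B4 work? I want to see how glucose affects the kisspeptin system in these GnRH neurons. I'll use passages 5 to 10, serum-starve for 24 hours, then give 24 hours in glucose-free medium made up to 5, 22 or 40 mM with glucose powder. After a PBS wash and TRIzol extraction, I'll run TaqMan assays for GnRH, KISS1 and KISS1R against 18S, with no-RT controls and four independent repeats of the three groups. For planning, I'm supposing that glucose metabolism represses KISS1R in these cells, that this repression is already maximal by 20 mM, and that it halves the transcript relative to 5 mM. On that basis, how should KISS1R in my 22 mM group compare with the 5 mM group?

My first thought is that 22 mM lies just above the supposed plateau, so the question is whether anything else in that group could offset or exaggerate the repression.

Adding glucose powder also raises osmolarity. The extra 17 mM contributes about 17 mOsm/kg to a medium of roughly 300, an increase of around 6%. Strong osmotic transcriptional responses generally need much larger increases, often 50 to 100 mOsm/kg or more, and cells adjust their volume to a small step well within 24 hours. To change my answer, this mild shift would have to move KISS1R by a sizeable fraction of twofold, which seems unlikely. It deserves more attention at 40 mM, where a mannitol control would help with attribution.

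I also wonder whether consumption could pull 22 mM below the plateau. Serum-starved cells in an ordinary medium volume might use roughly 1 to 2 mM in a day, leaving them at or near maximal repression throughout. The 5 mM group would drift down too, but should not run out unless the cultures are very dense or the volume very small.

On your assumptions, I'd expect KISS1R at 22 mM to be about half the 5 mM level. With efficient assays and steady 18S, that means a ΔΔCt of about +1 cycle and a relative expression of about 0.5. The 40 mM group should show roughly the same halving, since the repression is already saturated.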